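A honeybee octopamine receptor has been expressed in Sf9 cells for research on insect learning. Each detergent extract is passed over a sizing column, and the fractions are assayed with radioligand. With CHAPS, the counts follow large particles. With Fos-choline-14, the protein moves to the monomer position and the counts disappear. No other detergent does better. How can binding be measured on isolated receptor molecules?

Elution position reflects particle size, while counts reflect intact binding pockets. Fos-choline-14 separates receptors but compromises their pockets, whereas CHAPS spares pockets but probably leaves lipid-protein clusters undissolved. Fos-choline-14 should therefore supply the micelles, which frees CHAPS from having to reach its 0.5% critical micelle concentration. Letting CHAPS dominate would restore the clusters.

Hence keep Fos-choline-14 ≥ CHAPS by weight. Hold CHAPS at 0.1% (w/v), with Fos-choline-14 at 0.25% for extraction and 0.1% for chromatography. Only melatonin receptor MT1 supports these values, so verify that counts now follow the monomer peak.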